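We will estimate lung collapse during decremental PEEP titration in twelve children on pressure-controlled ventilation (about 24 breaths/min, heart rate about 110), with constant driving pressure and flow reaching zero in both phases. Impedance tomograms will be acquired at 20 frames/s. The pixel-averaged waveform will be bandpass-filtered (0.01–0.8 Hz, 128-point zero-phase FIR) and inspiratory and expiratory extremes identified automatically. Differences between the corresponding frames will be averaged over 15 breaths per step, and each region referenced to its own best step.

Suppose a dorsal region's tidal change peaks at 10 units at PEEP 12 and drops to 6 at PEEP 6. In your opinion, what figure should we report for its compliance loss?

The obvious figure is 40%. With constant driving pressure and flow reaching zero, tidal impedance change is proportional to regional compliance, so the loss is (10 − 6)/10.

That could be undone if filtering and peak detection selected the wrong frames, and did so differently at the two PEEP levels. Breathing at 0.4 Hz lies within the passband, while the heartbeat at about 1.8 Hz lies well outside it. A zero-phase filter adds no overall delay. It can round an asymmetric breath and move its extremes slightly, but volume barely changes near the zero-flow plateaus, so an error of a few 50 ms frames costs very little amplitude. Averaging 15 breaths reduces jitter, and any proportional error common to both steps cancels in the ratio. Nothing here approaches the size of a fall from 10 to 6.

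The straightforward reading holds. Report a 40% compliance loss for that region at PEEP 6, relative to its best value at PEEP 12.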